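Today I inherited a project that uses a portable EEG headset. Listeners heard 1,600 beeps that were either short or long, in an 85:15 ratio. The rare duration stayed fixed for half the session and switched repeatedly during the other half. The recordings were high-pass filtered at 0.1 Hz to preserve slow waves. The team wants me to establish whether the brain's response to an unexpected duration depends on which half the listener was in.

I should count what I will have before averaging anything. For N independent beeps with probabilities p and q, requiring k identical predecessors leaves about N(pᵏq + qᵏp) deviants. The customary k = 5 gives me roughly 53 per half, while k = 2 gives about 102. Blinks and movement will reduce both.

Would 53 do? It would probably show that a mismatch response exists. My question involves subtracting one mismatch from another, though, so noise from four averages lands on a small effect, and the remaining drift makes each average worse. A null result would tell me little.

So I am committing to k = 2 before viewing the waveforms. A deviant is a duration change after at least two matching beeps, and a standard is the third beep in a run, whichever half it falls in. That should trim my error by nearly 30%.

I am borrowing this choice from pitch experiments, so I need to check it here. I will set the estimate and its interval beside those for k = 5, then repeat the comparison with preceding run lengths balanced between halves.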